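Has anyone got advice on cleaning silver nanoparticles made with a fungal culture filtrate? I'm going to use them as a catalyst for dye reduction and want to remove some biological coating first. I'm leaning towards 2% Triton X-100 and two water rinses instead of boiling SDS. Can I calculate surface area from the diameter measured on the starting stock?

Remeasure after washing. On bacterial selenium particles, Triton can cause more aggregation than boiling 10% SDS while stripping less coating, and SDS size results conflict between labs for no known reason. This isn't established for fungal silver, but it justifies checking, since clumping can reduce accessible surface.

Compare your stock with water-only and detergent portions, all pelleted alike. Measure diameter, polydispersity and zeta potential, confirm clusters by electron microscopy, and assay the coating separately. If the water-only portion enlarges, try changing pelleting and resuspension first. Use the starting diameter only if the washed particles still match it.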